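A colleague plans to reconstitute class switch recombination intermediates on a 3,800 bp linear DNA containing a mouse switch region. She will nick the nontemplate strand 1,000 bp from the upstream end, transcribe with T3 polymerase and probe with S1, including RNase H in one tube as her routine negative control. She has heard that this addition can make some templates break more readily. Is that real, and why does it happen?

Yes, it is real. On linear SNRPN DNA nicked in the nontemplate strand and transcribed by T7 polymerase, the two enzymes together give clear products that S1 alone does not. The hybrid protects the template strand, and digesting the RNA opens that strand to S1. With her switch region and polymerase, this is something to anticipate and test.

Why the duplex fails to close in time is less certain. Forks and blobs persist on nicked SNRPN DNA after RNase H alone, and the leading explanation for the forks is that the loose strand forms hairpins that compete with reannealing. In a double digest, though, S1 might also destroy that strand and leave the template without a partner.

I recommend the following changes.

1. Confirm efficient nicking, and carry unnicked DNA alongside. Prepare each with and without transcription.
2. Adjust S1 until it makes very few cuts in the nicked, untranscribed sample.
3. Give all four preparations buffer, RNase H, S1 or both simultaneously. The effect is present if strong breakage depends on the nick, transcription and both nucleases.
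4. Look for a defined 1,000 bp fragment and a smear at total length minus nick distance minus hybrid extent. Borrowing a rough extent of 100–200 nucleotides gives 2,600–2,700 bp, though her hybrids may differ.
5. Test RNA removal by loss of the S9.6 supershift. To look for lingering structures, use atomic force microscopy, since bisulfite footprints can fade while structures remain. Her particular nick could also yield many R-loops and few forks.
6. Add S1 at several times after RNase H and compare with the simultaneous reaction. If cutting occurs only when they act together, letting RNase H finish first is the first remedy to try.

She should proceed with these controls, read the unnicked DNA conventionally, and withhold the label of negative control from the nicked double digest unless the comparison supports it.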